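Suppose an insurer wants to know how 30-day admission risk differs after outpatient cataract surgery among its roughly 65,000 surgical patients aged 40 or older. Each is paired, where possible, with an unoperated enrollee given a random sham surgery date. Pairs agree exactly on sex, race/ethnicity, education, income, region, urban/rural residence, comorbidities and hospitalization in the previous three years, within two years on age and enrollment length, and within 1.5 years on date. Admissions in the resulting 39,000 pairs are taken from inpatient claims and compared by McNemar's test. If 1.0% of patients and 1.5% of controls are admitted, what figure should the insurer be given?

The insurer should be told that 30-day admission risk was 0.5 percentage points lower in matched surgical patients, or five fewer admitted per 1,000, with a relative risk of about 0.67.

The counts are about 390 patients and 585 controls. Because admissions are rare, nearly all will fall in discordant pairs, giving a McNemar chi-squared of roughly 39 and a rough 95% interval of 0.3 to 0.7 points lower.

Could leaving 26,000 patients unmatched have produced the gap? Selection rests on baseline characteristics and applies to both members of each pair, so the comparison holds for those included. To erase it across all 65,000, the unmatched would need an opposite difference of about 0.75 points, which nothing here suggests. If they were twice as admission-prone with the same relative risk, the overall gap would only move to about 0.7 points.

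The figure to report is therefore 1.0% versus 1.5% in the 39,000 pairs. It describes risk and does not mean surgery prevents admissions, since elective operations go ahead when people are well.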